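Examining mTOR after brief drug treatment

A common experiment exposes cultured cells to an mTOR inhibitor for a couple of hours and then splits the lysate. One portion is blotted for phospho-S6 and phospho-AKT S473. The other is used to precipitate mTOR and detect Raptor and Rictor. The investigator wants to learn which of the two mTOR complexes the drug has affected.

Each portion must be interpreted separately. Phosphorylation records the balance of kinase activity, phosphatases and feedback, while a precipitate contains whatever stays bound through extraction. Although short rapalog treatments are selective for mTORC1 in signaling, everolimus can reduce both Raptor and Rictor recovery with S473 unchanged. Conversely, ATP-competitive inhibitors can suppress S473 with little or no loss of either partner. How a drug binds appears to predict recovery better than its signaling effect does.

Treat both partners as variables, and calculate for each:

Relative recovery = (partner / precipitated mTOR) with drug ÷ (partner / precipitated mTOR) with vehicle.

Compare starved, refed vehicle and refed drug cultures, harvesting an hour after refeeding. Use about four or more matched biological replicates, and verify changes by reciprocal precipitation.

A Rictor value below one indicates reduced recoverable association. It does not prove that mTORC2 stopped signaling or came apart before lysis. The mechanism is unsettled and the detailed evidence rests on one cell line and detergent, so repeat these comparisons in each new system.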